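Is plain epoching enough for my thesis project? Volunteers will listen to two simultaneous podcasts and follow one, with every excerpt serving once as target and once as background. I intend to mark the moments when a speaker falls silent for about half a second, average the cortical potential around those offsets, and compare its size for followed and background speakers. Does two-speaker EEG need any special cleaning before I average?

Plain epoching is right. Pauses cause trouble when you deconvolve two-talker EEG for brainstem responses, because attention-dependent cortical activity smears across zero lag and can imitate a wave V change. In that case, you zero the EEG during either speaker's long silences.

Your outcome is the pause response itself, so zeroing would erase what you came to measure. Reusing excerpts in both roles already handles differences between stories. Filter for cortical potentials, reject artifacts, epoch at the offsets, subtract the baseline, and average each condition with the EEG left unmasked.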